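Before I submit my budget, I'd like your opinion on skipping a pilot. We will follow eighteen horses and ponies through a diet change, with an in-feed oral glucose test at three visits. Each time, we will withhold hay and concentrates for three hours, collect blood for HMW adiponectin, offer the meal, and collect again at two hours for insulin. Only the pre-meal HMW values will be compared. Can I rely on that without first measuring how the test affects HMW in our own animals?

Yes, you can rely on it, and you need no timing pilot. The concern with this test is that median HMW adiponectin, over horses and ponies together, is roughly 20–50% higher at two hours. Your samples will be in the tube before the meal is offered, so the size of that rise in your herd has no bearing on your comparison.

A paired check of pre-meal and two-hour plasma earns its cost when someone hopes to use post-meal values and needs to know how far they would bias a group average. You aren't proposing that.

Spend the effort on keeping the three visits alike. Record when feed is removed, when blood is taken and when the bucket goes in, and label the two tubes distinctly. If a pre-meal sample is lost, resample at rest or leave the value missing. Don't substitute a scaled two-hour result, since individual changes vary and around a third of animals show no increase. Submit the budget with the protocol as it stands.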